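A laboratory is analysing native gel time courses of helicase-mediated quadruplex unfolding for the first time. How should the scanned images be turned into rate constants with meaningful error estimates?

Convert each lane to a fraction unfolded, fit each time course to an exponential, and take the error from independent repeats.

Start with the original 16-bit scans, with no saturated pixels or contrast adjustments. In Fiji or the imager's software, integrate every band, subtracting local background consistently. Divide each by the total within its lane, which cancels loading differences. Check that the total stays roughly constant, since a steady loss suggests degradation or material held in the wells.

With one quadruplex band, the product fraction is all you need. In a trapping assay, a slower band present without protein may be an intermolecular quadruplex, which should diminish on annealing in lithium. It gives the same duplex, so product can accumulate while the intramolecular form stays folded. If both are present, plot each separately and calculate intramolecular unfolding as 1 − m(t)/m(0), where m is the intramolecular band's fraction of the lane. If m stays flat, report no detectable intramolecular unfolding.

Fit the untransformed fractions by nonlinear regression in Prism, R or Python, using F(t) = F0 + A(1 − exp(−kt)), where F0 is the starting fraction, A the amplitude and k the observed rate constant. Let the amplitude float, because reactions rarely reach 100%. Aim for eight to twelve points, with several before the half-time and the last beyond five half-times. If there is no plateau, extend the experiment or report initial rates. Add a second exponential only if the residuals show the same systematic pattern across repeats.

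Run at least three independent time courses, preferably on different days, and fit each separately. Report the mean k, standard deviation and number of repeats, along with the amplitudes. With three repeats, the 95% confidence interval is the mean plus or minus 4.3 standard errors. The error from a single fit usually understates the uncertainty because it misses variation between experiments. Compare conditions using the replicate log k values.

Analyse controls without enzyme and without ATP in the same way, since a trap strand can open quadruplexes by itself, and check that doubling the trap leaves k unchanged. Quote the enzyme concentration with each k, because it may reflect binding as well as unfolding. Before processing everything, have two people quantify one gel independently, which quickly exposes inconsistent band boundaries.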